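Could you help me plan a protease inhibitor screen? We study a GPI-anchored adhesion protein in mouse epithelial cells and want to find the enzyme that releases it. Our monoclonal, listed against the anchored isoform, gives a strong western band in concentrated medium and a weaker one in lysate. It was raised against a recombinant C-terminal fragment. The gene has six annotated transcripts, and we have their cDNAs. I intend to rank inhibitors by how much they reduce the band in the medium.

First establish which proteins make that band. A directly secreted splice form could share enough of the anchored form's tail to bind your antibody. It would reach the medium without being cut from the surface, making an effective inhibitor look weak.

1. Ask the supplier for the exact boundaries of the immunizing fragment. The isoform on the label does not define specificity.

2. Translate all six cDNAs and match their names to current database entries. Combine those encoding identical proteins, since some may differ only in untranslated regions.

3. Align every distinct protein with the whole fragment, and split the fragment wherever the set of isoforms sharing it changes. Take the most care here, especially where the tails diverge. Proteins containing everything should react, and those containing a portion remain possible positives.

4. Express each protein separately with a tag, and include empty vector. For the anchored form, try the tag just upstream of the anchor signal, because that signal is removed during processing.

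5. Probe a single blot with your monoclonal and an anti-tag antibody from a different species, using separate fluorescence channels. Coincident bands demonstrate recognition. A tag-only band identifies a protein that was made but missed. Confirm with an antibody to a common domain.

6. Find the segment present in all recognized forms and absent from all missed ones. It probably holds the epitope, although folding or modification can mislead you. Check by deletion or peptide competition.

7. Examine lysate and medium for every form. Anchored proteins vary widely in release, and processing can shift sizes. Native proteins will also run slightly differently from tagged ones.

If only the anchored protein reacts, go ahead with your readout. If a secreted form also reacts and your cells express it, screen using the tagged anchored construct and measure release of the tag.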